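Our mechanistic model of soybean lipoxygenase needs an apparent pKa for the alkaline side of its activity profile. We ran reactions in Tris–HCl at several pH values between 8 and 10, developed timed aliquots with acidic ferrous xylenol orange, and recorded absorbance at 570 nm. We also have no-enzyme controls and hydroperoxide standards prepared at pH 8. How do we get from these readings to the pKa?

In the linear range, control-subtracted absorbance is ΔA = s(b) × c, where c is hydroperoxide concentration and s(b) is the response in that buffer at that pH. Excess reagent acid does not make s constant.

Using the pH 8 curve therefore gives apparent rate = true rate × s(b)/s(pH 8). That multiplier can rise to about two by pH 10, reshaping the profile and shifting the fitted pKa.

To remove it, measure s(b) with standards and a blank in each reaction buffer at each pH. Calculate c = ΔA/s(b), obtain rates from concentration against time, and only then fit the pKa.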